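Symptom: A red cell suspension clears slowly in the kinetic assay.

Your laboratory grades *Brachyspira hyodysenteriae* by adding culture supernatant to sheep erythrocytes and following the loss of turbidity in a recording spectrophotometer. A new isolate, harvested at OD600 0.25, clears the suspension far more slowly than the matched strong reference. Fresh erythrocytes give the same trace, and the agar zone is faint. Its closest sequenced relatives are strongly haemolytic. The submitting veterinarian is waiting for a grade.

Hold the grade and regrow the isolate, harvesting at both OD600 0.25 and 0.55 beside matched strong and weak controls. Some strains reach full activity only in denser culture, and even a continuous trace describes just the harvest that supplied it. Having strong relatives makes retesting a priority, but cannot decide the grade.

Report weak only if clearing remains distinctly slower than the reference at both densities. If the gap closes, report strong capacity with density dependence. Because 0.55 is only a working value, harvest later if activity is still increasing.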